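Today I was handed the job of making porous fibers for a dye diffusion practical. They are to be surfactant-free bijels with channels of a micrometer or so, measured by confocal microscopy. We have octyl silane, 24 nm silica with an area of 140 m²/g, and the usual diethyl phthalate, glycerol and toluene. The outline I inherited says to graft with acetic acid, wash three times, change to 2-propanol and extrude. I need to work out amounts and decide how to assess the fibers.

Above all, I must bring the washed silica to pH 7–8 in water before it meets the 2-propanol. The outline would leave it near pH 3, and that weakly ionized state carries over, making domains as much as tenfold coarser. My instinct says that less charge means faster adsorption and earlier jamming, but that gets the direction wrong. Contact angles would change too little to warn me.

Octyl chains need more coverage than dodecyl, so I will try 25%, 30% and 35%, expecting micrometer-scale networks. Moles of silane equal target fraction × silica mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², I need 0.23, 0.28 and 0.33 mmol/g.

I will graft in ethanol, water and acetic acid at 70 °C, then centrifuge and redisperse in water three times. After reserving an untreated control, I will split each batch and add 0.1 M NaOH to measured endpoints of pH 7 and 8. I must avoid overshooting, because silica dissolves above pH 10. Two centrifugation and redispersion cycles in 2-propanol will give stocks at 30–40 wt%. There I want particles near primary size, with mobility somewhat more negative than the control.

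My near-critical precursor will hold 16 wt% particles, starting from about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. I will extrude it into toluene.

For confocal work, plain hexane could break up the fibers, so I will use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide, on imaging samples only. I will measure pores from center to edge and note any water cavities, since a fine rim proves little.

The mechanism is unconfirmed, and the best pH depends on coverage. I will let my own grid decide the recipe, without assuming that more charge always helps.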